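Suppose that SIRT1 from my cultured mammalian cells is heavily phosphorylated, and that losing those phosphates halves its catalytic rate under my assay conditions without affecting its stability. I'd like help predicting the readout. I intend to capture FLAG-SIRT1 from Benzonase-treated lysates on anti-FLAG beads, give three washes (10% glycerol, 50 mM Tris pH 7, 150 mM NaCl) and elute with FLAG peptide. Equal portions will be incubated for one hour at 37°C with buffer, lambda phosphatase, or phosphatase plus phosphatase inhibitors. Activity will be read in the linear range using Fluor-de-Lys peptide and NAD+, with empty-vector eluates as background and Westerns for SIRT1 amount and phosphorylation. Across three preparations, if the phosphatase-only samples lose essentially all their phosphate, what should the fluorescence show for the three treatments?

Your fluorescence will track deacetylated peptide, so the first thing to consider is whether anything besides SIRT1 makes it. Zinc-dependent deacetylases can act on Fluor-de-Lys substrates, and any bound specifically to SIRT1 would escape your empty-vector subtraction. They would need to contribute a substantial share to obscure the effect: if a phosphatase-insensitive contaminant supplied 20% of the starting signal, you would see a fall to 60% instead of 50%. After FLAG capture, three washes and peptide elution, tagged SIRT1 should greatly outnumber such passengers, so I expect a small contribution. A reaction without NAD+ would confirm that.

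Carryover from the phosphatase treatment is the other consideration. Manganese or the inhibitors could affect SIRT1 or the developer, but they would need a sizeable effect at their final diluted concentrations to mimic or hide a twofold change. Keep the manganese and buffer matched across tubes, and your inhibitor arm will help reveal any such interference. The hour at 37°C is shared by all three, and you have stipulated that dephosphorylation leaves stability unchanged.

After background subtraction, and for equal SIRT1 amounts, you should see about 100% for buffer, about 50% for phosphatase alone, and close to 100% for phosphatase plus inhibitors, consistently across the three preparations once each is normalised to its buffer sample. Incomplete inhibition would put the third value somewhat lower, with matching phosphate loss on the Western. Raw fluorescence will fall by less than half because it includes background. Total SIRT1 should stay equal, with the phosphorylation signal disappearing only in the phosphatase-only samples.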